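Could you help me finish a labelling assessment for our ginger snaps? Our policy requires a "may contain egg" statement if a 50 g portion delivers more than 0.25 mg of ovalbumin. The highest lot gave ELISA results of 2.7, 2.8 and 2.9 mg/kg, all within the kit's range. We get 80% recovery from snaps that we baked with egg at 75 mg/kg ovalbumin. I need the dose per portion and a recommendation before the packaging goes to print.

Delay the printing, because the dose needs a recovery measured near your threshold, which is 5 mg/kg. Your factor gives 3.5 mg/kg, or about 0.18 mg per portion. But baked egg at a few mg/kg may be recovered only half as well as in your rich control. At 40%, the portion delivers 0.35 mg, and anything below 56% triggers the statement. Tight triplicates cannot reveal this, and the kit's standards were never baked in your dough. The 40% is thinly supported, so treat it as a warning and get your own figure.

1. Make snaps with no egg and with 2.5, 5, 10 and 25 mg/kg ovalbumin, dosing the dough from a diluted premix. Base the levels on weight after baking.
2. Run several extracts of each beside your lot.
3. Plot mean reading against true content, and read your lot off the straight line joining the points on either side.
4. Multiply by 0.050 kg for the dose.
5. Omit the statement only if the lot reads below a separately made 5 mg/kg batch by more than your measurement uncertainty.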